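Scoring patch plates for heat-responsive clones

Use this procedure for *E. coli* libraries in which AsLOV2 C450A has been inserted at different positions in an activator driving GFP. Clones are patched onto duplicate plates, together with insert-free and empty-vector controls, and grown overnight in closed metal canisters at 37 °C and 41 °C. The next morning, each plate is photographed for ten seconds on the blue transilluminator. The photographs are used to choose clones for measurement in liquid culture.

Hours of blue light during growth can inactivate C450A hybrids and conceal their temperature response. These plates grow inside opaque canisters, and ten seconds of imaging will not appreciably change the GFP already made. Score them in the normal way.

1. Use identical camera settings for both plates and avoid saturation, so that brightness can be compared directly.
2. Confirm that the insert-free patches are bright at both temperatures, because a general loss of signal would make every clone look responsive.
3. Use the empty-vector patches to define background, since cells and agar have some fluorescence of their own.
4. Select clones that are bright at 37 °C and near background at 41 °C, as this is the pattern expected of heat inactivation. Require similar growth on both plates, because thin patches also look dim.
5. Regrow the selected clones in liquid at both temperatures, again in darkness, because patch brightness is only approximate.
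6. Divide fluorescence by OD600 to account for growth, then rank clones by the 37 °C value divided by the 41 °C value. No correction for the imaging light is needed.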